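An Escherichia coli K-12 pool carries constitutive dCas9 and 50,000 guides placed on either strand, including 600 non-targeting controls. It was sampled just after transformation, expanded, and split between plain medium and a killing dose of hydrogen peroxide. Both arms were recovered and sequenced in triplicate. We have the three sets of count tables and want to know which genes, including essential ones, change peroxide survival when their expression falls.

The analysis follows from what a guide must pass through to be counted.

1. A guide starting at frequency I reaches frequency U = I × g without stress, where g is its relative growth factor. With stress it reaches S = U × r. Baseline fitness is therefore log2(U/I), and stress response is log2(S/U).

2. The response is measurable only if U stays well above zero. Guides pairing with the coding strand repress strongly, so against ribosomal genes they drive g toward zero. An analysis restricted to strong guides loses these genes, whatever their effect on survival.

3. Guides pairing with the template strand repress slightly. Most genes tolerate this, leaving g and r near one. Ribosomal genes are so sensitive to dosage that r can change while g falls only modestly. These guides are thus readable partial loss-of-function alleles.

4. The strands represent different doses, so never average them together. Because weak guides can be active, build the null from the non-targeting controls.

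5. Set a count cutoff where replicate agreement deteriorates. Score a gene from coding-strand guides if at least two pass in the untreated arm. For essential genes whose strong guides vanished, use template-strand guides and flag the score. Flat scores remain inconclusive.

6. Calculate Z = (mean gene response − null mean)/null standard deviation. Test each gene's guides against the null by Mann-Whitney, with multiple-testing correction.

7. Reduced translation tends to protect against killing, so ribosomal guides should rise together. Plot template-strand responses by functional class to see this. Direct evidence is limited to antibiotics in one species, making it a prediction for peroxide.

8. Real knockdown should carry a modest baseline cost, so look for one. However, slow growers also gain in S/U when the untreated arm doubles more often. Confirm protection by absolute colony counts, using inducible knockdowns at about 50–90% of unstressed control fitness, preferably in genes last in their operons.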